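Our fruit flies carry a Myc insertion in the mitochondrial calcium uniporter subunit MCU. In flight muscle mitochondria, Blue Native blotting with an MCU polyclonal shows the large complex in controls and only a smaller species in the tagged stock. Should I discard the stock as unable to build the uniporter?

Keep the flies for now. Even polyclonal antibodies can recognize a small species yet overlook the complete uniporter, where epitopes spared by the insertion may be covered. Run one mitochondrial extract on twin native blots with untagged controls, using titrated anti-MCU on one and anti-Myc on the other. A specific large band on either demonstrates some assembly. Anti-Myc may also fail, so compare calcium uptake in energized tagged, wild-type and MCU-null mitochondria. Conclude that assembly or stability is compromised only if uptake suffers and both antibodies detect nothing but smaller forms.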